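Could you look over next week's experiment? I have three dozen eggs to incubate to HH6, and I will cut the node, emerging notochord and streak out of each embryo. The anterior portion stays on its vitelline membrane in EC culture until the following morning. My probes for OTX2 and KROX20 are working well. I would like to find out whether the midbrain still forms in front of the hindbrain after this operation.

Plan to close the wound and fence in each explant. Otherwise the separated neural halves collide and bulge backwards into the slot, often carrying OTX2 behind KROX20 through movement alone.

Clear off yolk and saline, and nudge the cut edges together with an eyelash knife. With a soldering iron at about 250°C, dot the membrane to make a complete barrier close to the tissue. Check that the edges still meet, note the orientation and culture for 24 hours. Spacing is not established, so practise until midlines heal without scorching.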